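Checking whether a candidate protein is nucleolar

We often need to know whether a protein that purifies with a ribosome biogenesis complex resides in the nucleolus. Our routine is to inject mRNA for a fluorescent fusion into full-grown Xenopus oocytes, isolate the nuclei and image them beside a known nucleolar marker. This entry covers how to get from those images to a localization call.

1. Record absent enrichment as inconclusive, even if partner subunits accumulate. Oocyte nucleoli were built before you injected, and a true resident can fail to join, probably because its sites are filled and rarely vacated.
2. Confirm that the fusion is intact and nuclear and that the marker works, to exclude simple faults.
3. Inject the same mRNA into one-cell embryos and image after gastrulation, because dividing cells keep building new complexes. Raising the oocyte dose is unlikely to help.
4. Pilot both systems for stable core subunits, since embryo success is established for dyskerin but cannot be assumed for others.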